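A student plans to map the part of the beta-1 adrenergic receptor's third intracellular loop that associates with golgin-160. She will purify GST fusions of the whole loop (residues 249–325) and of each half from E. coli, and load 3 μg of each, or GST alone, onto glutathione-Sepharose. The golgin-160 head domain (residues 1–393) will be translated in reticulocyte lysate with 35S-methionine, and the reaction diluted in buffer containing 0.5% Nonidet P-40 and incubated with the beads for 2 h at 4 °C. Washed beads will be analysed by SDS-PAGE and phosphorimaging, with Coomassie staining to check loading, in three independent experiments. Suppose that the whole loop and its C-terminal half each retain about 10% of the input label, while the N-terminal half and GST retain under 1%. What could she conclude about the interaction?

Retention of 10% against less than 1% is a clear difference, and the half-loop matching the whole loop suggests that it carries most of the binding activity. Nonspecific sticking is possible with a charged peptide, but the detergent and the two negative baits argue against general stickiness. The N-terminal half could also look negative because it was clipped in E. coli, although full-length fusion on the Coomassie gel would largely dismiss that.

The more important limit is what accompanies the labelled protein. Golgin-160 is added in reticulocyte lysate, whose chaperones and other proteins greatly outnumber it and are invisible to the phosphorimager. One of them could bridge bait and prey, giving exactly the same pattern. Direct contact is the simpler explanation, but these controls do not test it.

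She can conclude that the C-terminal half of the loop, roughly residues 288–325, is sufficient to associate with golgin-160 residues 1–393 in vitro, and that the N-terminal half is neither required nor detectably sufficient. The mapping stands. To call the binding direct, she would need to repeat it with purified head domain, and its relevance in cells would need testing with the intact receptor.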